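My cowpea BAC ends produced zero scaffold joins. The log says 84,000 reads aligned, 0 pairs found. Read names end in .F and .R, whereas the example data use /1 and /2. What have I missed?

Almost certainly the scaffolder doesn't recognise .F and .R as mates, so it sees 84,000 unrelated reads.

1. Rename copies of the reads. For FASTA, use `sed -E '/^>/{s/\.F([[:space:]].*)?$/\/1/;s/\.R([[:space:]].*)?$/\/2/;}' ends.fa > renamed.fa`.
2. Check that mates have identical names before the suffix. If the example uses two files or interleaved pairs, match that layout, with mates in the same order and singletons removed.
3. Redo the alignment, since the old output still holds the old names. Try a few hundred pairs first, and run the rest once the log reports pairs.

If you then get pairs but no joins, check that the library is set as inward facing, with your BAC insert size (often 100 to 150 kb) and a generous tolerance of about 30%.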